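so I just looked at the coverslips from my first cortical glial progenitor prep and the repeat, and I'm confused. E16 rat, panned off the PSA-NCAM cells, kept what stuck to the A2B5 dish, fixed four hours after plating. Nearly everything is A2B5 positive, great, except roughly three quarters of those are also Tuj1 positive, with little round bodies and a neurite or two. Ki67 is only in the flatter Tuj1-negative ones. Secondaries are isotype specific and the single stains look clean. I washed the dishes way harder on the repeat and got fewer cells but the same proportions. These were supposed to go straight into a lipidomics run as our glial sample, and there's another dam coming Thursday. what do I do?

Hold the lipidomics, because you've most likely purified young neurons. In fetal rat cortex, many are A2B5 positive and PSA-NCAM negative, so harder washing or stricter panning won't remove them. Tuj1, neurites and no Ki67 at four hours all fit, with the flat dividing minority being your progenitors. Clean controls argue against a staining artefact.

Pan Thursday's cells as before, at E15 if possible, as later fetal ages are unlikely to help. Grow them on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/ml FGF2 for about seven days, passaging twice and discarding unattached cells. The neurons attach weakly and survive poorly under these conditions. Leave out PDGF-AA, which supports their survival. Culture changes lipids, so match the comparison samples' medium as closely as possible and describe the cells as culture-expanded.

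Stain a spare coverslip for PSA-NCAM before Thursday to rule out a weak or overloaded negative dish, with undepleted cells as a positive control. I'd expect the Tuj1 cells to be negative, but if they're bright, also use two or three sequential depletion dishes with fresh antibody and fewer cells.

If you need uncultured cells and later oligodendrocyte progenitors would do, let the dam litter, if your animal protocol allows, and use cortex at about P2 to P7. The established route around P7 is to deplete on Ran-2 and GalC dishes, then select with A2B5 or O4.

Whichever you choose, snap-freeze washed pellets at minus 80 °C and submit them only once a sister coverslip passes. I'd want under 5% Tuj1, ideally none. Postnatal cells should be mostly Olig2 positive with PDGFR alpha or NG2, but the fetal progenitors can lack all three. For those, check A2B5, nestin and Sox2, and since stem cells can look the same, confirm that sister cultures differentiate into oligodendrocytes and astrocytes but not neurons. Keep the existing preps as practice material for the extraction.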